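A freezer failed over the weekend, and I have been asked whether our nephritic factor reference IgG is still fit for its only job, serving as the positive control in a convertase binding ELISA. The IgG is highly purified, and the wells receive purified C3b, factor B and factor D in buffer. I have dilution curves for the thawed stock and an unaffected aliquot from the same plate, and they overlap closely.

The usual approach is to compare binding, whose weakness is that it cannot establish how an antibody functions in serum. That matters when someone calls an antibody properdin-independent because it stays positive with a little added properdin.

My wells contain no properdin, however, and this reagent only has to bind in those same wells. The ordinary comparison therefore answers the question. I will subtract the C3b-only background, check the thawed stock against the unaffected aliquot using our existing acceptance limits, and return it to service if it passes.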